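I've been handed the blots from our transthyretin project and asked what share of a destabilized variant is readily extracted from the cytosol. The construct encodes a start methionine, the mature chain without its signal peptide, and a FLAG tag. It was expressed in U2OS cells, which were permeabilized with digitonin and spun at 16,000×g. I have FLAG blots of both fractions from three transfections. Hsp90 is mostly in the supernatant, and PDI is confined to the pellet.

My first thought is whether any of this supernatant signal could be enclosed in membranes. With ordinary transthyretin it could. A protein that enters the ER can be packed into transport vesicles that stay suspended at 16,000×g, and a clean PDI blot would not reveal them. I would then have only an upper bound on the free protein extracted.

But this construct has no signal peptide. It is made in the cytosol and is never delivered to the ER lumen, so it does not become cargo inside those vesicles. Blotting for FLAG also keeps any endogenous transthyretin out of the measurement. I have no reason to add ultracentrifugation or protease protection to answer this question.

I'll check that the exposures are unsaturated, scale each lane to the same number of cells, and divide the supernatant signal by the sum of supernatant and pellet. I'll show all three transfections, with Hsp90 as the check on extraction. The label will be "digitonin-extractable fraction", since aggregated cytosolic protein can remain in the pellet.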